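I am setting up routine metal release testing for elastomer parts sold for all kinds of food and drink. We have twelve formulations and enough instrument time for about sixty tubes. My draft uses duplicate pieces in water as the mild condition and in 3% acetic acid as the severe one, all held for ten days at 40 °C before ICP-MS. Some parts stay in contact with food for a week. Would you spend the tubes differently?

Yes, I would give the water tubes to 50% ethanol. Water generally releases less metal and will add little, while acid is only sometimes the severe condition. Depending on the formulation, lead or nickel can be barely measurable in acid and over the limit in ethanol. Acid still earns its place, as it usually leads for zinc and aluminium and does so for lead in some rubbers.

Twelve formulations in duplicate in both liquids take 48 tubes. Split the remainder between blanks for each liquid, carry those through the whole procedure, and derive separate quantification limits. Use fresh pieces at 2 mL per cm², including cut edges. Keep the full ten days, because lead may emerge late in ethanol.

Before ICP-MS, add an internal standard, dilute tenfold in 3.5% nitric acid, sonicate for 90 minutes at 70 °C to remove ethanol, and make back up to volume.

Base each element's verdict on its larger result, and repeat borderline cases. Run both liquids for all twelve, since too little is known to predict behaviour from polymer family.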